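"Right size, so intact" is a tempting verdict on a long PCR product. Yet such DNA can assemble poorly in yeast, probably because its ends are incomplete by too little for a gel to show. Re-amplifying with short primers at the very tips tests this.

Length also misleads in counts of antiviral small RNAs from the virus LCMV. Other viral fragments overlap the expected size, and their distinguishing extra G is easily lost unless alignment permits unmatched ends. Both measurements pool different molecules in favour of the one being sought.

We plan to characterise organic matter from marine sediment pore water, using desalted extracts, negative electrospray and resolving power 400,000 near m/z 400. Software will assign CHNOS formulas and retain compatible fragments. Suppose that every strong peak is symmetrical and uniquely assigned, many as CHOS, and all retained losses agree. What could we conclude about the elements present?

Once more, size is standing in for identity.

- The band or length window becomes a peak about 1 mDa wide.
- The intact DNA or antiviral RNA becomes the assigned formula.
- The strict alignment becomes the fragment filter.
- Inspecting the ends becomes searching for unexpected losses.

The filter guarantees agreement, so we could conclude nothing about omitted elements, and might exaggerate sulfur's share.

Terrestrial organic matter can carry unresolved P, Cl or F ions beneath well-shaped, uniquely assigned peaks, especially CHOS ones. The evidence is limited, and marine material needs its own check. Keep unassigned peaks, and compare measured precursor–product differences with same-polarity losses containing these elements too, using ±0.2 mDa at first. Sort matches into consistent and contradictory before filtering. Reassign precursors whose contradictions repeatedly exceed decoy matches, then look for confirming isotopologues or splitting at higher resolution.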